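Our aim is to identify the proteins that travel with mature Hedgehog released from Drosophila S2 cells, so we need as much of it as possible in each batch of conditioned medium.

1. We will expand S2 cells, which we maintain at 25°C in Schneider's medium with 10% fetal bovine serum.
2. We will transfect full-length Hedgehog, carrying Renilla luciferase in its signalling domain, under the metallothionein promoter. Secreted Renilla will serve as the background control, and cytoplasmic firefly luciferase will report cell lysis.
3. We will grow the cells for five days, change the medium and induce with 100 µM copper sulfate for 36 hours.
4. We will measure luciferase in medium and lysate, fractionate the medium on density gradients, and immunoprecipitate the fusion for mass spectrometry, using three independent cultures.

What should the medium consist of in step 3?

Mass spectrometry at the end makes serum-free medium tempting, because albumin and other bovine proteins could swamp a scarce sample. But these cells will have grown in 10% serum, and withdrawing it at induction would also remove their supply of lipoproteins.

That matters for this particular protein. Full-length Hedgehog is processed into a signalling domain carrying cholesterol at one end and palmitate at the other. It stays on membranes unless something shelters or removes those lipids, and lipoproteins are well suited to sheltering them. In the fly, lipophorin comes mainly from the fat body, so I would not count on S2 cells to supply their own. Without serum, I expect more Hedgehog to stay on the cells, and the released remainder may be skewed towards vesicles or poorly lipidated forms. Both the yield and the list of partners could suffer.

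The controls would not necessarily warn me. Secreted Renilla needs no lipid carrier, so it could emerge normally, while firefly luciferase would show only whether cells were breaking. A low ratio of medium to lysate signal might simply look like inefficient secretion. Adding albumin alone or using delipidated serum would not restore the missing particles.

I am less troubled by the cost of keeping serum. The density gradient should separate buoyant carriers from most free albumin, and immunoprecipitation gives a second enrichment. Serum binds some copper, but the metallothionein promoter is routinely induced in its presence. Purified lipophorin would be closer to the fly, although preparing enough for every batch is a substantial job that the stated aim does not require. Carriers can only collect protein that has matured, though, so where will the cholesterol for that step come from? S2 cells cannot make sterols, and Hedgehog uses cholesterol to cleave itself. I would be asking a dense culture to process a heavily overexpressed precursor with only the sterol it has obtained from diluted serum. There is a real risk that much of the fusion would remain uncleaved inside the cells, however many carriers were waiting outside. Extra cholesterol is cheap, and supplying it early gives it time to reach the internal membranes where processing occurs.

I would therefore add a cell culture cholesterol concentrate at its recommended 1× strength to Schneider's medium with 10% fetal bovine serum, beginning once transfection is complete. The fresh medium for the 36 hours would contain the same serum and cholesterol, together with 100 µM copper sulfate. I would treat the secreted Renilla cultures identically, and blot a little Hedgehog lysate to see how much precursor remains before committing the batches to mass spectrometry.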